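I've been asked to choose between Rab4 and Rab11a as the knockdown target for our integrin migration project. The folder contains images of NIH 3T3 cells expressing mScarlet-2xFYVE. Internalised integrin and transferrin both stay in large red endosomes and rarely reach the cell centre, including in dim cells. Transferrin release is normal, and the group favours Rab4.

That preference assumes the reporter left the routes alone. But 2xFYVE masks PI3P and can abolish the central Rab11a compartment, just as losing Vps34 activity does. Normal release and dim cells don't clear it, so we might be dismissing a route our own marker removed.

I'll compare Rab11a clustering around γ-tubulin in confocal stacks of expressing cells, untransfected neighbours and double C215S controls. Since the effect on integrin is untested, I'll also measure its overlap with Rab11a in probe-free cells, marking early endosomes with EEA1. Those images will guide the choice.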